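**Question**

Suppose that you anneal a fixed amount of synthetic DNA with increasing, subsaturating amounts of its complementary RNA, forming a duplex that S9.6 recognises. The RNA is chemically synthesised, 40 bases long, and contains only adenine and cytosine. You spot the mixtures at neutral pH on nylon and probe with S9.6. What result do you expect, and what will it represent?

**Model answer**

An antibody with more than one ligand can overreport the intended one, but only if a rival is present. In bacterial genomic DNA that rival is double-stranded RNA, which can escape RNase A and even follow RNase HI rescue. Such samples need RNase III, with hybrid defined by its loss to RNase H.

Here the only RNA lacks guanine and uracil, so it cannot form an ordinary double helix with itself. No cellular RNA is present either. Spots should darken as RNA is added, until detection saturates. Blot the mixtures directly, and read the unsaturated intensities as a semiquantitative measure of hybrid.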